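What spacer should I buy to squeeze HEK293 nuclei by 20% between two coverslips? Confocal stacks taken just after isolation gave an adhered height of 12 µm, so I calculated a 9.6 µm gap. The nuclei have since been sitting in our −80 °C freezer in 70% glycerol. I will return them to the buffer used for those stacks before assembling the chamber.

A 9.6 µm gap may never touch them. After that storage, nuclei can remain about a third lower, even in their former buffer. Estimate 12 × 0.67 ≈ 8 µm for height, which puts your gap near 6.4 µm.

The multiplier is only a lightly tested starting point. Before buying, take calibrated stacks of at least 20 thawed nuclei on your coverslips, in the final buffer and at the delay you will use. Choose a spacer at 0.8 times their typical height, and calculate each nucleus's compression from its own starting height.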